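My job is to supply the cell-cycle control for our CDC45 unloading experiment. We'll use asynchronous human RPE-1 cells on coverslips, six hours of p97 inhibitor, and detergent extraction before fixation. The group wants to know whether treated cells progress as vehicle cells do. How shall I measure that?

Progress is a flow, and a fixed sample gives me only pool sizes. Those stay level whenever gains match losses. I remember that a yeast mutant can release extra protein from prion aggregates without enlarging the soluble pool, because recapture offsets it.

My pool is S phase. If cells stop both entering and leaving, its size won't change. I would declare cycling normal, and we'd blame unloading for CDC45 that sits on stalled forks.

Six hours of p97 inhibition does appear to arrest all phases together, so final profiles won't do. I'll give parallel coverslips 10 µM EdU for 25 minutes, wash, and only then add drug or vehicle. I'll fix at zero, three and six hours, and when controls finish replication, then compare how far the labelled nuclei have moved towards 4N.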